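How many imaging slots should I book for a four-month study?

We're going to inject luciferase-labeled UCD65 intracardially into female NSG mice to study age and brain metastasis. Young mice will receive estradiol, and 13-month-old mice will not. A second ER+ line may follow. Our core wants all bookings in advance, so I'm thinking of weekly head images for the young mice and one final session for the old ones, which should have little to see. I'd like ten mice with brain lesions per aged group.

Book regular head and body imaging for the old mice throughout. I would start with weekly slots. Estradiol drives UCD65 metastasis in young animals, but NSG females over a year old develop disease without supplementation, with or without ovaries. Expect body tumors in practically all and brain lesions in around 80%. Their brain disease moves more slowly than that of young supplemented mice, so keep the late slots too. A single final session would leave months of growth unobserved.

Build the booking this way.

1. Allow three to four months to pilot the second line without estradiol in aged and young ovariectomized mice. If the aged mice show more growth, use their rates. If the young ones match or exceed them, aging may be unnecessary for growth. If neither develops disease, test the cells in young supplemented mice. If you skip the pilot, prepare for systemic disease.

2. Count on four groups, because your current two confound age with estrogen status. Use ovariectomized mice under 12 weeks with and without estradiol, plus unsupplemented mice over 52 weeks with and without ovaries. Image them all, as UCD65 forms brain lesions even in about half of young ovariectomized mice given no hormone.

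3. Calculate group size as affected survivors needed divided by (survival × incidence among survivors). Age-related losses run from a fifth to a half, typically a third. For you, 10/(0.65 × 0.8) rounds up to 20 per aged group.

4. Inject 500,000 cells into the left ventricle, and measure head and body separately against tumor-free background. Set humane endpoints for systemic burden, 15% weight loss, neurological deficits, and difficulty eating or drinking.

5. At collection, count brain lesions blind in six 20 μm sagittal H&E sections, spaced 300 μm apart, from one hemisphere.

6. If you later add a knockdown, measure both regions in young supplemented and aged unsupplemented hosts before calling its effect brain-specific.

If the imager holds five mice, reserve eight loads a week for your 40 aged animals, then add the young groups.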